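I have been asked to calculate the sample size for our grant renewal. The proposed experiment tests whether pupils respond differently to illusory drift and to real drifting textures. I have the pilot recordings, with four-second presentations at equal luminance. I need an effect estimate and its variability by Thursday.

Ordinarily I would drop the first second as light reflex, but that could erase the effect I am powering for. Categories can separate around 350-500 ms, and an illusion's brief constriction would survive only as a rising tail. I will base the calculation on within-person differences in baseline-corrected 0-4 s means and in b from diameter = a + b × time over roughly 400-650 ms. That interval is weakly established, so I will check our traces. I must also budget for non-illusory patterns matched in luminance, contrast and spatial frequency before we claim anything perceptual.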